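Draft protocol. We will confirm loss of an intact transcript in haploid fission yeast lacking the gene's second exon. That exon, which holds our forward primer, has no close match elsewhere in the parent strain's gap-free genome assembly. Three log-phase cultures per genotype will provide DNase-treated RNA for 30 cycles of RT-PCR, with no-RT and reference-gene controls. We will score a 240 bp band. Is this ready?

Comments. Scoring at one position can hide a second contributor that falls in the same place. A 40 Hz brain response to sound, for instance, may be inflated by another response's harmonic. In knockout RT-PCR, the extra contributor can be a transcribed retrocopy, a reinserted spliced message that keeps both primer sites. Such copies make mouse Rap1a nulls look positive until the products are digested or sequenced.

That requires the primer site to survive at another locus. Your complete assembly contains the exon only once, so deleting it leaves no such template. Go ahead as drafted.

1. Amplify both genotypes with the listed controls.
2. Confirm reference-gene products and empty no-RT lanes.
3. Read a band in the parent and none in the mutant as loss of the intact transcript.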